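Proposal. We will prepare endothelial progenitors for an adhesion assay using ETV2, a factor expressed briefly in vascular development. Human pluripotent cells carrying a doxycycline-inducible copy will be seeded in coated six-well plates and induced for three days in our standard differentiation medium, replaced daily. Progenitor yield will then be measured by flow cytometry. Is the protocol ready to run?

Review. You are prolonging a signal that is naturally brief, so I considered whether you might drive the cells beyond their best yield. Tomato tissue, for example, makes embryos that stall when regeneration genes are induced throughout the medium, possibly because expression is excessive.

That objection holds only where the planned exposure lies on the falling side of the response. It does in zebrafish muscle, where four Etv2 heat shocks 12 hours apart abolish the ectopic vascular reporter that a single shock produces.

Your material, though, is human pluripotent cells, in which three continuous days is an established schedule that can convert the great majority. Why the systems differ is unknown, but your cells, duration and endpoint all match the conditions that work. Run the three-day induction and measure yield as written.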